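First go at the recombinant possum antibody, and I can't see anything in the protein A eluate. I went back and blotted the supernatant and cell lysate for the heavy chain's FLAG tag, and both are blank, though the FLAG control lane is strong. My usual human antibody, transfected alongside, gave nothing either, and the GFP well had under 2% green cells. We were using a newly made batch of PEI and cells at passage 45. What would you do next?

I'd fix the transfection first. With GFP under 2% and your usual antibody failing too, the possum construct hasn't had a fair test.

The new PEI is the likeliest culprit, followed by the old cells. Thaw a low-passage vial, and meanwhile transfect GFP using the new PEI at 2:1, 3:1 and 4:1 (PEI to DNA by mass), alongside the old batch or a commercial reagent. Form the complexes in serum-free medium and look for over 50% green at 48 hours.

If only the new PEI fails, remake it at 1 mg/mL, dissolving it fully before adjusting to pH 7 and filtering. If everything fails, test for mycoplasma and repeat with the fresh cells and proven DNA. Once GFP works, retry both antibodies at small scale and blot the supernatant before purifying.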